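One band in a caesium chloride gradient can hold two different bacteriophages. Their densities are similar, and they can look alike under the electron microscope too. Why they also persist together through plaque picking is unknown, but sequencing reveals both.

I've also been reading about reverse transcriptase jumping between templates. Jumps to the intended template and to another copy of the original can give equally long products, inflating the intended count. Both methods merge whatever matches in the property measured.

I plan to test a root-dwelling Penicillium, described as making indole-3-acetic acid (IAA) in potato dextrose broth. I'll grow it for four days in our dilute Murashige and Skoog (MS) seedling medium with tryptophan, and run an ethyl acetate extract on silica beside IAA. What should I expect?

My plate measures only mobility, so its spot could be as mixed as those bands. I might see something level with IAA and wrongly announce auxin production.

I can't assume any IAA will be there. In Trichoderma, for unknown reasons, established producers can yield none detectable in dilute MS with tryptophan, while still stimulating lateral roots. For Penicillium that's only a suspicion. To check, I'll run broth and MS together, with and without 10 mM tryptophan, and stain with van Urk and Salkowski reagents. Real IAA should match the standard's colour and strengthen with tryptophan, and its extract should activate DR5::GUS auxin reporter seedlings in 24 hours. Only the MS results will count as support for production in our seedling medium.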